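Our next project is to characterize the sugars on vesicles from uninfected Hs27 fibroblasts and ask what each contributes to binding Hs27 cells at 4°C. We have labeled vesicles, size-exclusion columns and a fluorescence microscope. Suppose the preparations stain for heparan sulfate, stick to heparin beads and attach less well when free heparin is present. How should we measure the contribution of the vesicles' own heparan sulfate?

Digest it, and measure binding with enough detector range for a several-fold rise as well as a fall. Removing heparan sulfate from either Hs27 vesicles or Hs27 cells multiplies cold attachment by about 2 to 2.5, although the preparations bind heparin and are partly inhibited by it. Settings chosen only for a loss can flatten that increase.

Incubate vesicles overnight at room temperature with heparinases I and III at 0.6 and 0.3 milliunits/mL, respectively, alongside a mock aliquot. Repurify both, bind each to chilled, undigested cells at 2 × 10^10 vesicles/mL for 1.5 hours, then wash, fix and image.

Because laboratories obtain differing results, also check the direction with mock-treated and digested cells. Use 1.2 and 0.6 milliunits/mL for one hour at 37°C, confirm removal by immunostaining, and bind undigested vesicles at 5 × 10^10/mL for one hour at 4°C. Keep imaging identical and unsaturated across paired repeats.

An increase could reflect a lost barrier or an enzyme side effect, so enter it in your sugar profile as the fold change after digestion.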